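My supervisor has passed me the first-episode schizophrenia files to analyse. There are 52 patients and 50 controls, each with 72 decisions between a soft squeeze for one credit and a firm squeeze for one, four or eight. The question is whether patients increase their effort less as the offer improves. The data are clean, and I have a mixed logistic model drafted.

My instinct was to let participant intercepts and slopes handle unusual people. But those assume a normal spread, and a clump who never choose the soft squeeze may not fit it. That clump can be some three times larger, proportionally, in patients. It would make them seem eager at one credit, flatten their curve, and disguise any shortfall among the others at eight. Some samples show no imbalance, so I need to look at ours.

I'll record now that the full sample is primary. Next I'll draw individual curves, tally always-firm and always-soft choosers separately in each group, and run Fisher's exact test. Then I'll fit the model twice, keeping and omitting them, and tabulate group differences with intervals at each offer and for eight minus one. I'll also see whether their symptoms or calibrated force stand out within diagnosis.

Omitting them selects on the very thing I'm measuring. If the fits disagree, I owe readers two results: how many people ignored the reward, and how those who responded to it differed.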